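A dark slit at the edge of the optic nerve's supporting plate looks like a tear on an eye scan. It persists from slice to slice. Yet the tissue can be intact, because collagen alters the light's polarization, and every slice records only one polarization.

Now take an engineered mouse. DNA blots and sequencing both say that a mutation has replaced the normal sequence, although a large duplication has kept a normal copy alongside. Both look only locally, and both expect normal sequence from the other chromosome. In each case, the confirmation inherits the original blind spot.

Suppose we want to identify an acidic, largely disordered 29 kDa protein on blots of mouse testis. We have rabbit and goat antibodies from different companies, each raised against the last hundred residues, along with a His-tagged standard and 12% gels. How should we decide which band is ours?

Ask what single fault could fool everything on that bench, because repeating a vulnerable measurement repeats its error. Our antibodies are the neighbouring slices, and their common immunogen is the single polarization. Our standard, like the reassuring DNA fragment, can match for the wrong reason. We could confidently name an unrelated protein.

Antibodies to overlapping regions can probably share a strong off-target, and tags can retard a protein beyond their added mass. The real band may therefore be fainter and lower. Unlike the eye scan, this needs two repairs. Get an N-terminal antibody, and express the untagged protein as your position marker. Then test every candidate in equally loaded normal and verified knockout testis. Accept the one that matches the untagged protein and vanishes with all three antibodies.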